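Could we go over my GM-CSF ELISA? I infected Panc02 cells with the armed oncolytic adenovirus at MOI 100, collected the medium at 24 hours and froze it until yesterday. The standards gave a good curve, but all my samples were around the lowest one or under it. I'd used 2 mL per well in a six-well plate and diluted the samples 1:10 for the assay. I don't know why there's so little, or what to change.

My best bet is that the cells made only a little GM-CSF and the 1:10 dilution took it below the assay's range. Mouse lines such as Panc02 generally take up Ad5 less readily than human cells and support little replication, and 24 hours is early.

First check that the kit matches the transgene, since human and mouse GM-CSF ELISAs barely cross-react. Then rerun your leftover medium neat and at 1:2. Spike one sample with standard: 80 to 120% recovery argues against interference. A single freeze and thaw is unlikely to be the problem.

If it's still low, I'd consider these causes, in order:

- Too little had accumulated. Use 1 mL per well and collect separate wells at 48 and 72 hours.
- Too few cells were infected. Try 100, 300 and 1,000 infectious units per cell, adsorbing in 0.5 mL of low-serum medium for two hours with occasional rocking. Check your MOI units, since 100 particles may be only a few infectious units.
- Expression depends on replication. A transgene driven by the major late promoter can stay nearly silent in mouse cells, and a human tumor-selective promoter driving E1A may also be weak.
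- The stock has lost titer or the insert. If it also fails in human cells, retiter it, PCR across the cassette and return to an earlier stock if needed.

You can separate these in one experiment by infecting A549 alongside at MOI 10, with uninfected controls, and staining both lines for E1A at 24 hours. Good secretion from A549 clears the virus and kit. Few E1A-positive Panc02 cells then points to entry or early expression, while plenty of E1A without GM-CSF suggests a later block. Spin and aliquot the supernatants, and assay them neat, 1:10 and 1:100, adding 1:1,000 for A549.

If Panc02 remains poor, try a more permissive mouse line such as CMT64, or a CMV-driven cassette if you need to keep this model.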